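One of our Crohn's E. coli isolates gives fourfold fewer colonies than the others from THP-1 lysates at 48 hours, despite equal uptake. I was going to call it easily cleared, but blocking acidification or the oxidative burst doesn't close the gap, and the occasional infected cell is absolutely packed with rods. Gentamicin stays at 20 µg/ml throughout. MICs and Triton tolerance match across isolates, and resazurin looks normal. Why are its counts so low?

My best bet is that this isolate grows so well in some cells that they die and release live bacteria into the gentamicin. The packed cells and the lack of rescue by either inhibitor both fit, so I wouldn't call it easily cleared. Resazurin averages the whole well and can miss the loss of a few cells that hold most of the bacteria.

I would consider these causes, in order:

1. Heavily infected cells eject their bacteria or leak, and gentamicin kills them. Counts may match or exceed the other isolates early, then fall, although steady release can lower them without a peak.
2. Packed cells detach intact and are lost during washing. Spin down the medium and washes, rinse away the gentamicin, then lyse and plate the pellet. Add any recovered colonies to your total.
3. The bacteria stay clumped after lysis, so many rods give one colony. Check a drop of lysate under the microscope, and pipette or vortex more thoroughly if you see aggregates.
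4. The rods are intact but recover poorly on plates. Use nonselective agar and read it again after another day or two, looking for tiny colonies.

The quickest way to separate these is to plate at 2, 8, 24 and 48 hours alongside a typical isolate. Two hours before each later point, wash parallel wells twice into antibiotic-free medium, plating the last wash to check for carryover. Then plate the whole supernatant (S) and the cell lysate (L) separately, and compare the released fraction, S/(S+L). Extracellular growth mimics release, so incubate cell-free supernatant from each isolate, plate it at intervals, and shorten the window if counts rise. Optical density can miss those first divisions. Add propidium iodide to spare wells and look specifically at the packed cells. Excess released bacteria and packed cells that take up dye would make a strong case, though release may explain only part of the gap. Adding S back won't fully correct your counts, because bacteria released earlier are already dead.

If that is inconclusive, follow a fluorescent version by time-lapse imaging to see whether packed cells eject bacteria, detach or clear their load. For now, describe it as having lower gentamicin-protected recovery at 48 hours, and report release alongside.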